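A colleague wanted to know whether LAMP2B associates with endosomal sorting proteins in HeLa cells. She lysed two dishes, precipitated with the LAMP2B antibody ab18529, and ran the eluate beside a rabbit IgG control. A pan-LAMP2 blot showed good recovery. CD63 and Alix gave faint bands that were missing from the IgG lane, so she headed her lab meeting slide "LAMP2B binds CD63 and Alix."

The heading is premature. Antibody ab18529 can also precipitate substantial LAMP2A, which associates with CD63 and Alix and could supply both faint bands. Neither IgG nor a pan-LAMP2 blot would reveal this. She should probe the eluate with the LAMP2A antibody ab18528 and treat any LAMP2A band as mixed capture. She should then repeat the pulldown in cells lacking only LAMP2A, confirming that LAMP2B and both partners remain in the input. A partner belongs to LAMP2B if it persists there and disappears without LAMP2B. Evidence for the cross-reaction is limited, so testing her own lot matters.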